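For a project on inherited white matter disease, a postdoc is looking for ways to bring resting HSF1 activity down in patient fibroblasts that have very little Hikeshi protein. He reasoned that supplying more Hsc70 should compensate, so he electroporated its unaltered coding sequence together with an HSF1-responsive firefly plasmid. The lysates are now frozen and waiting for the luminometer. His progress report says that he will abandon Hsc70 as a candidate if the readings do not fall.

That decision rule could discard a good candidate. These cells are short of the carrier that takes Hsc70 into the nucleus, so making more of it chiefly fills the cytoplasm. There it meets little HSF1 but plenty of firefly luciferase, a fragile enzyme that relies on HSP70 chaperones. If each enzyme molecule stays active longer, the lysates will glow more brightly even with transcription unchanged.

He should repeat the electroporation with a classical nuclear localization signal on Hsc70, which provides entry through importin-α/β. Several doses are needed, with unaltered and export-tagged Hsc70 for comparison, staining to confirm where each goes, and Hikeshi itself as the benchmark for rescue. The candidate passes if the nuclear version reduces both luminescence and endogenous DNAJB1 and HSPA1A mRNA.

Patient cells may retain some import, so a rise is not assured, and its mechanism is unproven. He can investigate by expressing luciferase constitutively with and without Hsc70, giving 25 μg/ml cycloheximide for two hours, and dividing treated by untreated light. A higher ratio, alongside a brighter reporter and steady transcripts, would point to enzyme stabilization.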